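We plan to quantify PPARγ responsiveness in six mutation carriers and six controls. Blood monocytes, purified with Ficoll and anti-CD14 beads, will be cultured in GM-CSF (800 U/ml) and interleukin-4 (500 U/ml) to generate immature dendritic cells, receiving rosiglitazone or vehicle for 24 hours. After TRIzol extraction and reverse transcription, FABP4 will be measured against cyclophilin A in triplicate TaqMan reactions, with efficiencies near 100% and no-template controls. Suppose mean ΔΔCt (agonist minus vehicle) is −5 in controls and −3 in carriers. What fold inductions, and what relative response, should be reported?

With efficiencies near 100%, fold induction is 2 raised to −ΔΔCt, provided the preparation and reference gene do not distort the comparison.

Ficoll, anti-CD14 beads and culture plastic can mildly activate monocytes, but these exposures are shared by each donor's treated and vehicle cells, as is the solvent. GM-CSF and interleukin-4 also raise PPARγ expression, and interleukin-4 and any serum can supply endogenous ligands. A higher baseline could therefore compress induction. To explain the whole difference, however, carriers would need fourfold higher basal FABP4 under identical conditions, which is unlikely with an impaired receptor. The vehicle ΔCt values will show this directly.

Rosiglitazone could affect cyclophilin A, but it would need to shift that transcript by two cycles more in one group than the other, which is implausible for this reference. TRIzol can carry over genomic DNA, which no-template controls would miss. That would matter only if the assay amplified it, it rivalled the basal FABP4 signal, and it affected the groups unequally. Nothing here suggests that combination, and general extraction or reverse transcription losses largely cancel on normalisation.

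The results should be reported as 32-fold FABP4 induction in controls and 8-fold in carriers, both geometric means. The carriers' fold induction is therefore 25% of the control value, or fourfold lower, indicating reduced but retained PPARγ responsiveness in these cells.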